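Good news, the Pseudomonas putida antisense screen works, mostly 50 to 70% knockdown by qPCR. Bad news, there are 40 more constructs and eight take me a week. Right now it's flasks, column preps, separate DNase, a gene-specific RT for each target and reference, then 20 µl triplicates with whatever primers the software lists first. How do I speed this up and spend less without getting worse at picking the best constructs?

Switch to one random-primed RT per sample, which serves every target and reference. This loses strand specificity, so place one primer inside the antisense fragment and one wholly outside, and check efficiency once per pair. That excludes the antisense while catching local mRNA loss that downstream pairs can miss.

Grow cultures in 24-well deep plates, extract with magnetic beads or a 96-well kit with integrated DNase, and run 10 µl duplicates. Screen two independent cultures per construct, with induced empty vector on every plate and no-RT checks on a subset. First confirm that a strong and a weak construct from your finished set still separate. Loss may not be local in P. putida, so compare a downstream pair on those two.

Then retest the best two per target with three or four cultures, since 50% versus 70% knockdown is only about 0.7 cycles. If you have a cheap phenotype assay, screen with that first and save qPCR for the finalists.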